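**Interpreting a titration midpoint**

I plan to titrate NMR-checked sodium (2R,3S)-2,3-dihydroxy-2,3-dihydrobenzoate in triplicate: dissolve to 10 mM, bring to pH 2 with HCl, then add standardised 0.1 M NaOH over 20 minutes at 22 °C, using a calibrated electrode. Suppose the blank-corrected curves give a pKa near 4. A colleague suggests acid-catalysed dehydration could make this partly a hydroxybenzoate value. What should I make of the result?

The concern is chemically reasonable, because arene cis-dihydrodiols aromatise in acid. The possible products include salicylic acid, with a pKa near 3.0, and 3-hydroxybenzoic acid, near 4.1. The latter would be hard to distinguish by its midpoint, and NMR of the starting salt cannot reveal later decomposition.

What matters is the rate. Dehydration proceeds through a cyclohexadienyl cation, which the electron-withdrawing carboxyl group strongly destabilises. This diol is therefore much more resistant than those from benzene or toluene. It meets only about 0.01 M acid at 22 °C for a few minutes, and the acidity falls as base is added. Shifting the midpoint by 0.1 unit would take roughly 10% conversion to salicylate, and considerably more 3-hydroxybenzoate would be needed to disguise a substantially different pKa. Such conversion is unlikely under these conditions.

The result should be taken as the carboxyl pKa of the intact dihydrodiol, reported as an apparent value at 22 °C and an ionic strength of roughly 0.03 M. Titrating promptly after acidification is sufficient. If the colleague wants direct evidence, NMR of the recovered solution should show little or no aromatic product.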